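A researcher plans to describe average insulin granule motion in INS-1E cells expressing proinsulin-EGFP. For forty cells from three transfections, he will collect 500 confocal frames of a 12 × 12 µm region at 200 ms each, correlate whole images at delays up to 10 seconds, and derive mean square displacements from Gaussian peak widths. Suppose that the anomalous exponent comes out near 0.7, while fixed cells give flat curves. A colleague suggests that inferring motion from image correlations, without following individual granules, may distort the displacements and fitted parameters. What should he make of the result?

Let's start with what the correlation peak represents. At each delay, we get the distribution of granule displacements, blurred by granule size and the optics. That blur adds a constant to the squared width, so growth in the squared width reports mean square displacement. We don't need to identify individual granules, and we avoid linking errors in crowded regions.

Could the averaging distort things? Bright granules count more, and a Gaussian fit can underweight a few fast movers in the tails. To overturn the description, those movers would have to account for much of the behaviour of interest. Most insulin granules move slowly and locally, with occasional directed runs, so we expect some numerical difference from tracking while still capturing the bulk motion.

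Could acquisition manufacture the exponent? We have 100 seconds of data and use only the first tenth as delays, giving fifty points. Slow granules move little during a 200 ms frame and stay well within a 12 µm field. Flat curves in fixed cells argue against stage drift or noise producing the growth, and fitting the intercept keeps static blur from lowering the exponent.

So we can take the result as it stands: average granule motion is subdiffusive, with an exponent near 0.7, over roughly 0.2 to 10 seconds. The colleague's concern gives no reason to discard it or to require tracking. He should report it as a population average, which does not imply that every granule behaves alike or identify what hinders their movement.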